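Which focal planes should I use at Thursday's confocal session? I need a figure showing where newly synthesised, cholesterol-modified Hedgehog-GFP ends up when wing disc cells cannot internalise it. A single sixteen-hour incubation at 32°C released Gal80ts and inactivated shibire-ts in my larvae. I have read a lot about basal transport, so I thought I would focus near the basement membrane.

Plan to feature apical and subapical planes, selected from XZ projections of stacks spanning lumen to base in 0.5 µm steps. When synthesis and the block start together, Hedgehog appears as puncta that favour the apical side, although some lie basolaterally. Basal membranes light up when expression preceded the block, possibly through older protein or extra dose, so that pattern would misdirect your search. The preference is qualitative, so check it against a constitutively expressing control. If your induced discs show continuous basal outlines, examine unshifted larvae for leakage.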